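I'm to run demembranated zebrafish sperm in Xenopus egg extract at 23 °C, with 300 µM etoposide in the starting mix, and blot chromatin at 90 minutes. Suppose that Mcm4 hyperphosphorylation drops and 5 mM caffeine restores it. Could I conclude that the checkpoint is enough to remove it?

The drug would be there throughout nuclear assembly, so it could alter two things, and I'd see only their net result. Aminooxyacetate is like that: meant to block bacterial sulfide production, it can raise output, probably by also inhibiting enzymes that consume sulfide. My two effects would push the same way, flattering the checkpoint.

With frog sperm, early etoposide can trap topoisomerase II, keep nuclei small and lower bound Cdc7 regardless of the checkpoint. Checkpoint-driven dephosphorylation probably wins only because that kinase has lost its usual surplus. I could therefore claim necessity, but not sufficiency.

Labs disagree on this, and fish sperm may differ, so I'll compare nuclear size and Cdc7 after early and late addition, with and without caffeine. For the main run, I'll add etoposide once I see nuclei, trying about 30 minutes, and confirm checkpoint activation.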